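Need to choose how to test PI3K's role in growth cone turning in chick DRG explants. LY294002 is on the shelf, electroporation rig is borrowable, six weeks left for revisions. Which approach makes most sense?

I'd use LY294002 alongside an unrelated PI3K inhibitor. With six weeks, drugs get you an answer quickly, and adding them after axons have grown separates turning from earlier effects on survival and outgrowth.

- Order the second inhibitor now. LY294002 also hits mTOR and CK2 and may block L-type calcium channels, which help steer growth cones, so it could lower phospho-Akt yet stop turning by another route. Pictilisib (GDC-0941) at about 0.5 to 1 µM is much cleaner. Wortmannin at 50 to 100 nM also works, but add it fresh because it decays quickly in medium.
- Spend the first week trying 5, 10 and 20 µM LY294002, added 30 minutes before the cue, against matched DMSO. Choose the lowest dose that reduces phospho-Akt while axons keep extending.
- Use the next three weeks for turning assays, aiming for 20 to 30 growth cones per condition across at least three dissections, scored blind. Include controls with no cue, and report extension rate beside turning angle, because a stalled growth cone cannot turn.
- Claim a PI3K requirement only if both drugs block turning. If both keep phospho-Akt down but only LY294002 blocks, suspect an off-target, and try nifedipine and diltiazem separately to see whether turning needs those channels.

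NGF-dependent outgrowth itself relies on PI3K, so if every effective dose stalls the axons, shorten the pretreatment first.

Electroporation is the better choice if the reviewers explicitly asked for genetic or cell-autonomous evidence. In that case, borrow the rig now and run dominant-negative p85 with GFP against GFP alone, in parallel with the drugs, as optimisation could easily take half your time.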